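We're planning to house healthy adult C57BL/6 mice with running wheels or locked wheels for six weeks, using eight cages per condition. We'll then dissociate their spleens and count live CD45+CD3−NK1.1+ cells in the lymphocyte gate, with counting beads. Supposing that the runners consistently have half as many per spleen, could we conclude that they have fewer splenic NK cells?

Most people would ask whether the antibody recognises your strain, but C57BL/6 carries the right allele.

I would think instead about letting one positive marker define a cell type, which misleads wherever populations missed by the original validation share it. In worms, for instance, promoters described as specific to the excretory cell also work in other embryonic tissues. Similarly, in symptomatic SOD1-G93A spinal cord, microglia and macrophages can display NK1.1 and swell your very gate, although results differ among labs and need checking there.

That requires a setting in which the gate's contents are unestablished. Healthy C57BL/6 spleen is its textbook setting, where these events are overwhelmingly NK cells, and the few other innate lymphoid cells couldn't explain a halving. So yes, keep your gate, and report such a result as fewer splenic NK cells.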